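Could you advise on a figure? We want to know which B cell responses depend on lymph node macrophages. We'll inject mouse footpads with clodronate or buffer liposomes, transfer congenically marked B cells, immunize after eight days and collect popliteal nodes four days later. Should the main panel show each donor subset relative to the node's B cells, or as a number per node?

That depends on whether your treatment changes only what you're aiming at. When a reagent alters a second contributor to the outcome, both effects end up under the first one's name. Neuroscientists meet this with S0859, a bicarbonate transport inhibitor that can also block inhibitory GABA receptors, making a receptor effect pass for a transporter effect.

Your second contributor is how many B cells the organ holds. In spleen, clodronate can cut that number profoundly, even on your schedule. Every donor subset may then look poorly primed merely because B cells are scarce. The reason isn't known, and other groups' experience is mixed. For nodes I can only suspect a change, and wouldn't assume its direction.

So add counting beads and give total B cells per node a panel of their own. If that total shifts, favour your first option, dividing each donor subset by all B cells in the same node. Keep CD138-positive, CD19-low cells in that gate so that you retain plasmablasts. Validate the choice with unimmunized recipients of each treatment: matching donor frequencies support the ratio, whereas matching donor counts mean that you should use numbers per node.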